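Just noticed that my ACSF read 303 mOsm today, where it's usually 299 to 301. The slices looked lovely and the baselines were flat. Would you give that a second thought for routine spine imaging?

No, 303 mOsm is fine for routine spine imaging. It's about 1% above your usual reading, which is within ordinary variation for making and measuring ACSF. With healthy slices and flat baselines, I'd note the value and use the data as normal.

If later batches keep creeping upward or read above about 310, check the osmometer against a fresh 290 standard before remaking anything.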